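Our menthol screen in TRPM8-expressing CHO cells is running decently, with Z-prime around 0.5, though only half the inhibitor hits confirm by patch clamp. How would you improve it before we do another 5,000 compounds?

I would add a counterscreen and tighten the stimulus first. A Z-prime of 0.5 is workable and 50% confirmation is respectable, so the main gain is removing false hits before patching.

Assuming this is a calcium dye assay, retest hits in triplicate against ATP, which activates endogenous CHO purinergic receptors. Compounds that also suppress that signal are probably quenchers, toxic or disrupting calcium handling. Record during compound addition too, because agonists can desensitise TRPM8 and pass as inhibitors. Try this on your existing confirmed and failed hits to see whether it separates them.

Use menthol at about its EC80, checked daily from fresh dilutions. Hold plates and solutions at one temperature, ideally 25 to 28°C, since small drifts change TRPM8 sensitivity. Keep DMSO matched at 0.5% or less, and include 16 wells each of vehicle and a reference blocker such as AMTB. Run two or three control plates first, aiming for a Z-prime above 0.6.

Check that the patch protocol is a fair comparison, with the same temperature, menthol concentration and preincubation. Measure at negative as well as positive voltages, because strong depolarisation can mask inhibitors that shift gating.

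Then patch only compounds with clean eight-point concentration curves from fresh stock. If too many survive, use icilin or cooling to prioritise those that block more than one stimulus.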